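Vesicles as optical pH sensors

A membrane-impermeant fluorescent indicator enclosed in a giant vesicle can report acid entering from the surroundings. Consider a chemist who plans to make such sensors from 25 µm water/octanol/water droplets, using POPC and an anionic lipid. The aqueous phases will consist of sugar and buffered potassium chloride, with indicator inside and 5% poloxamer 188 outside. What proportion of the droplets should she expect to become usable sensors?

The proportion must be measured, and it could be small. Without glycerol, roughly 16 µm DOPC/DOPG droplets can almost all rupture during oil separation when poloxamer is raised to 5%, although laboratories obtain different outcomes. For her lipids and droplet size, this is a risk to check.

Counting separation events would conceal the loss, since ruptured droplets also release oil. She should prepare small membrane-labeled batches at 5% and 0.1% w/v, introducing poloxamer identically, and count indicator-filled vesicles with and without caps separately. Sparse vesicles, free oil and fluorescent surroundings signify rupture. Failure at both levels suggests another cause, such as osmotic imbalance.

Low poloxamer can leave persistent caps, and salt limits the remedies. In the 16 µm system with buffered 100 mM KCl, a one-minute spin at 2,000 × g works for a POPC/cholesterol/anionic lipid mixture once DPPC replaces 60% of the POPC.

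She should retain her recipe if it yields enough oil-free sensors. If only 5% ruptures, she should establish the complete salt-free 0.1% DOPC/DOPG recipe, without downstream addition, and then reintroduce her lipids and salt one at a time.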